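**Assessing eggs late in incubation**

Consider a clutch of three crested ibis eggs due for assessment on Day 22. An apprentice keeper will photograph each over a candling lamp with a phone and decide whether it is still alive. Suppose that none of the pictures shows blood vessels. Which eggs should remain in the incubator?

Ibis vessels normally regress by this age, so the poultry rule that absent vessels mean death misleads here. Examine the air cell from the blunt end. Its margin sharpens during Days 7–12, and thereafter a sharp margin strongly favors life, while a blurred one favors death or infertility. Read it alongside earlier vessel records and the sharp-end shadow, where uniform darkness and a distinct outline also favor life.

Because novices often err, retain all three eggs today. Recandle any with blurred margins tomorrow, checking for stalled growth, shifting shadows and fluid entering the air cell on tilting.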